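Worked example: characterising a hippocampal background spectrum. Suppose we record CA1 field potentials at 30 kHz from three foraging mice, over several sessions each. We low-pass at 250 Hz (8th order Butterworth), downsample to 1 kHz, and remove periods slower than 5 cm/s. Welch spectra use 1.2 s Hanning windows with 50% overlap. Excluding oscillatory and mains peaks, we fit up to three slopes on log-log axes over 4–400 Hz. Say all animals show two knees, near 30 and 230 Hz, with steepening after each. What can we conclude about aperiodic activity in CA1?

Let's follow the signal and ask what each step leaves behind. The low-pass filter prevents aliasing, but its 250 Hz corner sits inside our fitting range. An eighth order Butterworth multiplies power by 1/[1 + (f/250)^16], so we retain about 97% at 200 Hz, 79% at 230 Hz, 5% at 300 Hz and 0.05% at 400 Hz. Even a perfect power law would acquire a knee around 230 to 250 Hz, with its exponent increasing by up to 16, or twice that with forward and backward filtering. Every mouse shares the filter, so their agreement offers no reassurance.

Downsampling could fold higher frequencies into our range, but anything landing below 400 Hz starts at 600 Hz or above, where power is already cut about a millionfold. We can dismiss that.

Speed selection and windowing could spread power across frequencies. However, provided windows stay within continuous running bouts, the Hanning taper smears by only a hertz or two, too little to create either knee.

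We can therefore report a knee near 30 Hz in the CA1 background during locomotion, where the filter is flat. The 230 Hz knee and final slope are most likely made by our filter and cannot be attributed to CA1. We should refit the existing spectra below about 180 Hz, since the roll-off may also bias the middle slope. To look for a real upper knee, we return to the 30 kHz recordings and use a passband flat well beyond 400 Hz.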